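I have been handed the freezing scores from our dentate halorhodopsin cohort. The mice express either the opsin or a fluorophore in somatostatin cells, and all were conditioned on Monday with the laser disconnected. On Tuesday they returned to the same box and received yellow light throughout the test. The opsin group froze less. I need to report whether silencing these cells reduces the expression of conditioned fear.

Scores like these arise when animals learn a shock association and then have to retrieve it while a circuit is perturbed. Does that call for anything beyond a group comparison?

It would if the cells had been silenced during the shocks. Disinhibited principal cells could then have been recruited into a memory that natural cues retrieve poorly. Before claiming failed formation, I would repeat the silencing in off-on-off sessions in both a novel box and the training box, in counterbalanced order. Labs disagree on how widely that effect holds, so it needs checking in any cohort trained that way.

But our laser was disconnected on Monday. Both groups learned with these interneurons working, so silencing could not have become part of the memory.

I will go ahead as usual. I will calculate percent freezing for each mouse, compare the groups, and report the difference with a confidence interval. If fiber placement is sound and the light does not simply make the mice more active, I will conclude that silencing reduces fear expression.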